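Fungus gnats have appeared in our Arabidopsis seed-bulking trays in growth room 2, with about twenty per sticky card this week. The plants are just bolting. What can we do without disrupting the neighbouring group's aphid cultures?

Drench the trays with Steinernema feltiae nematodes, which kill the larvae and pose no practical risk to the aphid cultures. Use about 500,000 per square metre, keep the compost moist afterwards, and repeat in two weeks. Bolting plants should still set seed well.

- Empty standing water and remove algae and old compost, where gnats breed.
- Put more yellow cards at compost level and count weekly. Expect a decline within two to three weeks.
- If counts stay high, or nematodes are unavailable, drench with Bacillus thuringiensis israelensis weekly for three weeks, as it targets fly larvae.

Avoid insecticide sprays, fogs and systemic drenches, since drift or residues can harm aphids, and tell the neighbouring group before treating. Freezing compost for a few days helps protect the next sowing.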